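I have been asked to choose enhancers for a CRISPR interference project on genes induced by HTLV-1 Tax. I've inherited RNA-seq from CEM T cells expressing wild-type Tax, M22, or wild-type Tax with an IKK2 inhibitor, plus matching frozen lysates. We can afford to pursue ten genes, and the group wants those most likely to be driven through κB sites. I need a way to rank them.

Ordinarily I'd rank by lost induction, but that could reward genes merely sensitive to Tax dose. NF-κB stabilizes Tax in T cells, so inhibitors, M22 and dominant-negative IκBα can all deplete it, despite steady mRNA and an NF-κB-independent promoter. Reports conflict, so I'll blot our lysates first. If Tax is down, I'll titrate wild-type plasmid in uninhibited cells at constant total DNA, then plot each gene's induction against measured Tax. I'll prioritize genes whose blocked samples fall well below that curve, at Tax levels that still give clear induction.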